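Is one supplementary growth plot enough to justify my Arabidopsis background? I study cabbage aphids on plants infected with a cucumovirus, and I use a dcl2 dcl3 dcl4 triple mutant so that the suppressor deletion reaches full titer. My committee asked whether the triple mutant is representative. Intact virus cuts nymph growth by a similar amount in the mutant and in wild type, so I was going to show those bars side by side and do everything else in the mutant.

That plot shows that the effects are similar in size, but their causes could differ. A virus can deter feeding in wild type yet appear toxic in a silencing mutant, possibly because a suppressor with fewer small RNAs to bind is freer to act on other targets. Evidence for this is limited, so check it with your aphid.

Keep both genotypes, each with mock, intact and deletion treatments at measured titers, and add two assays. First, collect 12-hour electrical penetration graphs from roughly 15 adults per group, comparing phloem ingestion against mocks in total and per six-hour block. Second, after the five-day weighing, put at least 24 nymphs per group on uninfected wild type. Compare their subsequent growth rate with that of transferred mocks from their original genotype.

Call it deterrence when ingestion drops and growth recovers, and toxicity when ingestion holds or rises and growth stays depressed. Other combinations settle nothing.

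Then show your committee which group shares the mechanism of intact virus in wild type. It could be the deletion in the triple mutant. In that case the suppressor is not a necessary trigger, and any toxicity confined to intact virus in the mutant is a latent effect.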